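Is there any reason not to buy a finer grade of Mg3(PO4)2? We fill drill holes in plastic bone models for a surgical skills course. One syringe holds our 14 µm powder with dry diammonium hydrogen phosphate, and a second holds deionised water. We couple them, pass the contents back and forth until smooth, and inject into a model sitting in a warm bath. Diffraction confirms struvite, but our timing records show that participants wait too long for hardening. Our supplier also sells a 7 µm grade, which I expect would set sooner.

Your expectation is reasonable, so get a sample and try it. Smaller grains offer more surface for dissolution, which normally brings setting forward.

The case where I would hesitate is a paste premixed in glycerol without water. All its water must seep in after placement, and fine particles seem to close off the way in. It can then end up rich in dittarmite, which needs much less water than struvite, with no more of the powder reacted.

Your second syringe settles that question. By the time the mixture is smooth, water is already distributed throughout it, so the interior does not depend on the bath to start reacting. There is no reason to carry the preference for coarse powder over to your kit.

Load a few syringes with the 7 µm grade, leaving the salt, water volume and bath temperature as they are. Time the hardening as you did before, and check that a beginner can still finish mixing and injecting before the cement thickens. If both times suit the course, switch grades.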